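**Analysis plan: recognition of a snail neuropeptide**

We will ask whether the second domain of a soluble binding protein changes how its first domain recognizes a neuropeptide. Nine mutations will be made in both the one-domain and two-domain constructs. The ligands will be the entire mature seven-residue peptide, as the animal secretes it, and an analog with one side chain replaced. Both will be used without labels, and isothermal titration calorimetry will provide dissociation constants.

One peptide length will be used. An extended version is warranted when a short labeled fragment represents a larger partner, as with dansylated CRIPT and PSD-95 PDZ3, where extension reduces the contrast between isolated and multidomain maps. That change could come from the added residues or from the dye's position. Neither applies to our ligand, which is already complete and has no label.

For each mutation and construct, we will convert the four dissociation constants to binding free energies using ΔG = RT ln Kd. The coupling will be ΔG(both changed) − ΔG(protein changed) − ΔG(peptide changed) + ΔG(neither changed). Buffer and temperature will be held constant.

The primary outcome will be the two-domain coupling minus the one-domain coupling at each site. We will replicate several complete cycles and propagate uncertainties. If each coupling carries an error near 0.1 kcal/mol, differences below about 0.3 kcal/mol will be considered unconvincing. Larger, reproducible differences will be attributed to the second domain's influence on recognition of this neuropeptide.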